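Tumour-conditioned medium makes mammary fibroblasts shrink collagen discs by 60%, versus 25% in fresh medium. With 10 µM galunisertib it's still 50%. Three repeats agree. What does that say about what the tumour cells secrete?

It suggests that something other than TGFβ contributes, but one dose cannot tell you how much. Galunisertib removes 10 of the 35 extra percentage points, or roughly 30%, consistent with some TGFβ or activin. That fraction is approximate, since contraction plateaus and signals interact.

First check that the block is complete. The same dose should abolish the response to recombinant TGFβ1 and suppress phospho-SMAD2 in conditioned medium. Include fresh medium plus drug too, because a similar drop there would point to the fibroblasts' own TGFβ or the serum.

Also try 0.3, 1, 3 and 10 µM in both media. At high doses, the related inhibitor LY2109761 can itself drive collagen remodelling through MEK and ERK while SMAD stays silent, though galunisertib may differ. If a lower dose inhibits better, or drug alone increases shrinkage, you may be underestimating TGFβ's share.

If the remainder persists across doses, my leading candidates are LPA and PDGF, followed by IL-6 family cytokines and endothelin. Try Ki16425 at 10 µM for LPA receptors, imatinib at 1 to 2 µM for PDGF receptors and ruxolitinib at 1 µM for JAK signalling, each with and without galunisertib. Heating serum-free conditioned medium to 95°C for ten minutes also helps, since surviving activity favours a lipid or small peptide.

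Compare against medium incubated without tumour cells, and count viable fibroblasts at the end, as extra cells alone can increase shrinkage.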